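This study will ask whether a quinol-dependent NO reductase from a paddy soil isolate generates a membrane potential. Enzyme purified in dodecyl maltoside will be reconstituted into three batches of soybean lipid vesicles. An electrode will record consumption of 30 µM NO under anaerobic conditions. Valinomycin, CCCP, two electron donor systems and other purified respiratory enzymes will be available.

The outcome will be the respiratory control ratio (RCR), the uncoupled rate divided by the coupled rate. Steps 1 to 3 take priority because they decide whether those rates are comparable.

1. We will assay the enzyme in detergent untreated, with solvent, and with each ionophore at its working dose, using 10 µM for CCCP. No gradient exists there, so any change has another cause. Limited evidence from one related enzyme shows a loss of a quarter to a third with valinomycin and none with CCCP. Both give it similar RCRs, so inhibition in vesicles is not established.

2. We will adopt an ionophore that leaves the rate unchanged. Should an inhibitory one be needed, we will compare the two in vesicles. We will not adjust for the detergent loss, since that could inflate the RCR.

3. We will record separate coupled and uncoupled traces until NO is exhausted, identify the concentration of peak activity, and take both slopes there. The related enzyme peaks at 5–10 µM and is inhibited above about 20 µM. In vesicles this is clear only after uncoupling, so initial slopes at 30 µM would understate its RCR. Our own traces will set our reading point.

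4. To exclude a gradient created by the donor, we will repeat with the second donor system. We will also confirm that vesicles of non-electrogenic cytochrome c-dependent NO reductase show no stimulation at similar turnover, with phenazine methosulfate and ascorbate as the shared donor.

5. Because leaks pull the RCR towards 1, we will co-reconstitute an aa3-type oxidase and measure its RCR with oxygen. Batches will be compared as RCR for NO divided by RCR for oxygen.

A value near 1 will count against electrogenicity only with a non-inhibitory ionophore, low NO and tight vesicles. A value reproducibly above 1 that passes the controls will be reported as support for electrogenicity, without any claim about pumping or proton pathways.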